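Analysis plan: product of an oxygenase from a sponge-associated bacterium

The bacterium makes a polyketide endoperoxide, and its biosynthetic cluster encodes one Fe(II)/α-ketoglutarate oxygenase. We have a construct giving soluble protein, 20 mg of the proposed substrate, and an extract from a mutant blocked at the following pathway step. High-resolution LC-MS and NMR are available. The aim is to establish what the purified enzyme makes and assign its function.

Conventional assays include 50–100 µM Fe(II), most of which remains unbound. Kept reduced by ascorbate, this iron can cleave an endoperoxide and cause rearrangement. The isomer has the predicted mass and may give excellent NMR spectra, leading to the wrong functional assignment. Our primary reaction will therefore contain no added iron. The chemistry is established, but direct evidence in these assays is sparse, so we will test for the effect.

1. We will purify the protein without chelators to preserve its bound metal.
2. We will incubate about 10 µM enzyme with 250 µM substrate, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl, pH 7.5, at 30 °C for 2.5 hours, also taking earlier samples.
3. A parallel reaction will receive 100 µM FeSO₄.
4. One control will contain 1 mM EDTA and another will lack α-ketoglutarate. Turnover without supplementation will not imply metal independence, and tightly bound iron may resist EDTA.
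5. We will quench without acid, which can also rearrange products. An EDTA quench cannot reverse earlier damage.
6. We will compare retention times at each candidate mass, including +31.990 and +47.985 Da, across both reactions and the mutant extract. A peak that displaces another of equal mass upon supplementation will be a suspected artifact.
7. We will scale up the condition that preserves the original product, and expose a portion to Fe(II) and ascorbate without enzyme to look for the isomer.
8. Because NMR shows an O–O bond only indirectly, we will seek a 2.016 Da gain on hydrogenolysis over palladium on carbon. The diol may rearrange, and some peroxides give intractable mixtures.

If unsupplemented protein is inactive, we will load it with iron and desalt it, or titrate up to about one equivalent, judging by product identity rather than substrate consumption. If both conditions give the same products, ordinary supplementation will be acceptable.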